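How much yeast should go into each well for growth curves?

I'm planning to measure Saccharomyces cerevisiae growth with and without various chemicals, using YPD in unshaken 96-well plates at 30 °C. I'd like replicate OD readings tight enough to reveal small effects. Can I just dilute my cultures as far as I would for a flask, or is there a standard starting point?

Start log-phase cells at a final OD600 of about 0.01, with 200 µL in every well. Measure the culture in an ordinary spectrophotometer, dilute it to 0.02, and add 100 µL to 100 µL of medium containing the chemical at twice its intended concentration. Pipette up and down gently three to six times, then read at half-hour intervals with no shaking.

A flask-style dilution is tempting because even a thousand cells per well would give only around 3% counting noise. But in a motionless plate, thin inocula turn into individual microcolonies within a day, and the replicate curves don't match. Patchy cell placement is the suspected cause. With the heavier inoculum you get a smooth lawn and very repeatable curves, which is what you need for seeing small effects.

Keep the whole 200 µL, too, as the same OD in less liquid gives clumps and more variation. You needn't choose a fresh density for each compound, so use 0.01 for the treated wells and their controls alike.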